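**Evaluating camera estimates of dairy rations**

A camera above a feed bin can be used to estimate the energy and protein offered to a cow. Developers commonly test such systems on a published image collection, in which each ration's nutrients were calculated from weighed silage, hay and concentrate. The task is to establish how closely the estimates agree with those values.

Begin by auditing the collection. Entering 60 kg of concentrate for 6.0 kg makes a sensible prediction look badly wrong, and because agreement limits depend on squared deviations, a few such entries can widen them severalfold.

Check that every ration is physically plausible, each feed weight is customary, and the components match the total. Examine images of suspect rations. Amend weights only on independent evidence and recalculate their nutrients, retaining genuine large rations and excluding irreparable ones. Finally, report identical predictions scored against both published and amended references, stating how many records were altered or dropped.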